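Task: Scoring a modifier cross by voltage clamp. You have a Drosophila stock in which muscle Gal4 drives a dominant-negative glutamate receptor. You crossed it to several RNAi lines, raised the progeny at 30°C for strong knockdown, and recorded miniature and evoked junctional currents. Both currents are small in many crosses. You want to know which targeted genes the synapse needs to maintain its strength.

Check the rearing temperature before assigning any gene a role. Larvae with impaired receptors can compensate fully at 25°C yet fail at 30°C without any knockdown. The driver also shifts the baseline. When reared warm, it can reduce quantal size by around a third and increase quantal content by around half. Wild-type quantal content can thus conceal a failure, and insisting on differences from both driver and driverless controls can reject real modifiers.

1. At each temperature, raise the crosses beside wild type, transgene-only animals, and heterozygous driver controls carrying a neutral hairpin. Include the driven receptor construct with a neutral hairpin.
2. Divide mean evoked current by mean miniature current to obtain each junction's quantal content.
3. Compare the driver control with wild type to see how much compensation is already occurring. Compare transgene-only animals with wild type to detect leak or insertion effects.
4. Divide each cross's quantal size and content by the driver values to obtain m and q. With reduced m, compensation is complete near q = 1/m and partial between 1 and 1/m. At q ≤ 1, there is no additional compensation.
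5. Inspect the receptor construct with the neutral hairpin. If it fails too, failure in an RNAi cross at that temperature does not implicate the targeted gene.
6. Where minis match the driver but content falls toward wild type, consider both lost compensation and reduced basal release.
7. Repeat apparent failures at 25°C and verify knockdown, since Gal4 is weaker there. Pursue crosses that fail while a comparable receptor impairment is compensated.
8. Measure input resistance and count boutons, since heat can lower both.

This guidance rests on one laboratory's voltage recordings in low calcium, without RNAi, and heat was not fully separated from stronger expression. Use steps 3 and 5 to establish the offset and temperature limit for your stocks.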